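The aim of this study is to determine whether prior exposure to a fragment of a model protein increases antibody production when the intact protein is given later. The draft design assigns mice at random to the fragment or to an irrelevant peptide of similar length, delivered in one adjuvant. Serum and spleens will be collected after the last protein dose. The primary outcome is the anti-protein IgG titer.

**Groups.** The final design will include concurrent adjuvant-only priming as the essential reference. Irrelevant peptides can themselves lower later titers by about half a log, even when nonhomologous and apparently silent after priming, so the draft could mistake a depressed control for success. The frequency of this is unknown because evidence is scarce. A buffer group will measure the adjuvant's contribution. Protein immunizations will be identical throughout.

**Size.** For 80% power, each group needs approximately 16s²/d² mice, where s is the standard deviation of log10 titers and d is the target log difference. We will increase this for multiplicity.

**Primary analysis.** ANOVA on log10 titers will provide pairwise Tukey intervals, back-transformed to fold changes. Enhancement requires the fragment to surpass both adjuvant alone and the irrelevant peptide. If only the irrelevant peptide departs from adjuvant alone, and does so downward, we will conclude that it suppressed the response. Intervals too wide to distinguish these outcomes will be called inconclusive.

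**Secondary analyses.** Terminal samples will be tested for antibodies to each peptide, and antigen-specific cytokines will be compared with the adjuvant-only group.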